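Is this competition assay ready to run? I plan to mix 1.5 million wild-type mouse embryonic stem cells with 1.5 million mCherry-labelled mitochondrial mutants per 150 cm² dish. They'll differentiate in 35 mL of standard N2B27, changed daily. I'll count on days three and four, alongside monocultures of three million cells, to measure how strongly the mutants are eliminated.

Millions of cells sharing one pool of medium should make anyone think about supply, because an exhausted nutrient can halt a process and make it seem absent. In this assay, killing depends on proline repressing the stress response that keeps losers alive. Packed cultures probably consume the proline, so mutants can falsely appear to escape.

That requires crowding, though, and you don't have it. Three million cells over 150 cm² is 20,000/cm², the recommended sparse starting point, and you feed daily.

Reports that elimination weakens with density are mixed, so check that in your own lines if you ever seed more heavily. For now, run it as written. Divide final by seeded mutant numbers to get fold expansion, then calculate elimination as 1 − (expansion in coculture / expansion in monoculture).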